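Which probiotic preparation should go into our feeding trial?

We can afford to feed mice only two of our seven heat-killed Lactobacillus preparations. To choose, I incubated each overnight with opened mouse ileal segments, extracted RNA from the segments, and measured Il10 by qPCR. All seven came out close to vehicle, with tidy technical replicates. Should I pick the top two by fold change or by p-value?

Don't rank them yet. Overnight explants drop villi into the medium, and your best preparation's whole effect could have been discarded there.

Rerun the screen, matching each treated segment to a same-mouse control for Peyer's patch status. Villi from patch-bearing segments can respond more, which could skew the ranking. Pellet the medium plus tissue and well rinses, starting with 500 × g for five minutes at 4 °C. Extract pellet and segment separately, since mixing dilutes the signal. Then compare candidates by 2^−ΔΔCq within each fraction and segment type, counting mice as replicates.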